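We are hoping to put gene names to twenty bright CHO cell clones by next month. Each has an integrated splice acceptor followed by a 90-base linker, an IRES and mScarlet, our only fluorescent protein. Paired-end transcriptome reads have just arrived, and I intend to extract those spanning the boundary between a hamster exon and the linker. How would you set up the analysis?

Search for the start of mScarlet's coding sequence instead, and let the reads reveal the boundary. Cells can stay bright while splicing to a cryptic acceptor just before the reporter, which deletes your linker and IRES from the RNA. This may not affect your vector, but a linker search would hide it.

Use a query long enough to be absent from the hamster genome, scan both orientations, and require mScarlet mates. Trace upstream to where the vector match ends, cut away the vector bases, and align the remaining host sequence.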